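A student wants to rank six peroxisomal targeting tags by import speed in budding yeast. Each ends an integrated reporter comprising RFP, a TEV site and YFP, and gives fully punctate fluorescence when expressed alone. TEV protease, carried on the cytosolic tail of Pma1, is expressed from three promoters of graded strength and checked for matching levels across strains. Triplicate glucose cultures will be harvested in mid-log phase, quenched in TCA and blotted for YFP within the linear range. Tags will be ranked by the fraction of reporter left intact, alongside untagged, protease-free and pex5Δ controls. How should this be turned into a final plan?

The assay sets up a race in which each reporter molecule is either cut in the cytosol or reaches the peroxisome intact. Faster import should therefore leave a larger intact fraction, even though every tag eventually gives fully punctate fluorescence.

For this to work, imported reporter must be safe from the protease. Soluble TEV might enter peroxisomes while bound to its substrate, but attachment to Pma1 makes that very unlikely. The anchored enzyme must also reach its substrate, which is reasonable because it faces the cytosol and a soluble reporter crosses a yeast cell far faster than it is likely to be imported. The untagged and pex5Δ controls test that access directly. Cleavage after harvest could erase differences, but TCA quenching should prevent it.

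The cut YFP fragment retains its targeting tag and can still be imported. That would confound microscopy, but the blot distinguishes it by size wherever it ends up. Since both species should largely finish in the same compartment, unequal degradation is a limited concern. Matched protease levels and uniform mid-log glucose cultures remove the obvious differences between strains, while the protease-free controls expose unrelated breakdown.

The least certain point is whether cleavage and import occur on similar timescales. Too little protease would leave every tag nearly intact, and too much would leave every tag nearly all cut. The three promoter strengths already address this risk, although very similar tags may remain inseparable.

The student should run the experiment as designed. Intact signal divided by intact plus cleaved YFP signal gives the ranking, read at the promoter strength that best spreads the tags between those extremes, with the other strengths showing whether the order holds. Tags within replicate variation count as ties, and the result describes relative import speed for this reporter in glucose.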